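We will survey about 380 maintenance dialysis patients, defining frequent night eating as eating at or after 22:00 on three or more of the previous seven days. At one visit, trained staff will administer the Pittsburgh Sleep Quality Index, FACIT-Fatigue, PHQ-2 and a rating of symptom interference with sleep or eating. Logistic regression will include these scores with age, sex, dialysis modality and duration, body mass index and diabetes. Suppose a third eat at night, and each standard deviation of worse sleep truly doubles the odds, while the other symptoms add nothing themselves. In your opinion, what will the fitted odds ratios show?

The starting point is the patient, who lies awake, sometimes eats, wakes tired and later answers four questionnaires in one sitting. Waiting at the clinic or having just dialysed may colour those answers, but the questions concern the past week to month, and the sleep pattern is still present at interview. The same bad nights do, however, feed all four scores.

That overlap raises the possibility that the regression cannot separate them. With about 127 night eaters and roughly a dozen coefficients, the standard error for an uncorrelated standardised predictor would be around 0.12 on the log-odds scale. Symptom scales like these typically correlate at roughly 0.4–0.6, giving variance inflation factors of about 1.5–2 and a standard error near 0.15–0.17. The true coefficient, 0.69, is still more than four standard errors from zero. Losing it half the time would take a variance inflation factor near nine, meaning that the other variables explained almost 90% of the sleep score. That is implausible for instruments covering different experiences. Collinearity of the likely size widens intervals without systematically moving the effect to other scores.

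A second concern is imperfect recall. If the doubling belongs to underlying sleep quality and the questionnaire captures it noisily, the sleep estimate could shrink to roughly 1.7, with a little passing to correlated scores, especially symptom interference. That would soften the pattern but is unlikely to change which predictor stands out.

The fitted model should therefore show an odds ratio near 2 per standard deviation of worse sleep, with a 95% interval of roughly 1.5–2.7. Fatigue, depression and symptom interference should each lie near 1, with intervals of roughly 0.75–1.35 per standard deviation, although one may occasionally reach significance by chance. Examined singly, each would probably appear associated with night eating, and that association should largely disappear once sleep is included.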